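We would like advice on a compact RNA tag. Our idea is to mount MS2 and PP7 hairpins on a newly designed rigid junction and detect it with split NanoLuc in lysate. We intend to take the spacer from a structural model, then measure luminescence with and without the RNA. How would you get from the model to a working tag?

Let brightness choose the spacer. In the M-3-P tag's junction, 3 nucleotides works well in lysate, 11 fails and 21 works partly, which distance cannot predict. Your junction could behave similarly.

First titrate RNA to find where excess suppresses light. Staying below that, test matched amounts of your design and spacers of 3, 5, 7, 11 and 21, in both hairpin orders. Add no-RNA, binding-defective and flexible-tag controls. If only the flexible tag lights up, use it. Otherwise, retain your design if it is near the top and well above the negatives, or adopt the brightest.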